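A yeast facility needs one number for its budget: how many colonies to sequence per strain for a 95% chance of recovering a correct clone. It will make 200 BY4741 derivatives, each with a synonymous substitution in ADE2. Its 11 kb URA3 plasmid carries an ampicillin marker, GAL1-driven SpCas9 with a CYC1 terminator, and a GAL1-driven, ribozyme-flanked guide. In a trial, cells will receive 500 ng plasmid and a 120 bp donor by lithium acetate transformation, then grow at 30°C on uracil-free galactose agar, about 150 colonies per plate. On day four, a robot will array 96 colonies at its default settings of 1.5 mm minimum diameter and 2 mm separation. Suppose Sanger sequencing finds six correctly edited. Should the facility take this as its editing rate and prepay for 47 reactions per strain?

The arithmetic holds: at a success rate of 6 in 96, sequencing 47 colonies gives a 95% chance of at least one correct clone. Sampling error alone allows a true rate of roughly 2 to 13%, but the larger question is what those 96 colonies represent.

Adenine starvation is unlikely to disadvantage correct clones, because a synonymous change should leave Ade2 functional. Crowding is also a weak concern at 150 colonies per plate, where the separation rule should exclude colonies largely regardless of genotype.

The diameter rule is harder to dismiss. A transformant landing on galactose must adapt to a poorer carbon source while inducing Cas9 and its guide. If cutting works, the cell arrests until it repairs the break, and it may be cut again if the edit leaves the target recognizable. Survivors therefore tend to start their colonies late. A cell with a defective plasmid meets no break, keeps URA3 and divides without that delay. This plasmid offers a plausible route to such escape, since recombination between its two GAL1 promoters could, depending on orientation, delete part of the editing machinery while sparing the marker.

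By day four on galactose, a few lost divisions could decide whether a colony reaches 1.5 mm. The robot may therefore be enriching for unedited escapers and leaving correct clones on the plate. That bias is inferred, not demonstrated, but six in 96 describes only the colonies passing this filter, and prepaying would commit 9,400 reactions to a figure that a different picking rule might greatly reduce.

The facility should not prepay, and confidence in that decision is high, although the true rate remains unknown. It should mark the colonies below the cutoff on day four, let them grow enough to pick, and sequence about 48 for comparison with the robot's set. The budget should then follow from the rate under whichever picking rule production will use.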